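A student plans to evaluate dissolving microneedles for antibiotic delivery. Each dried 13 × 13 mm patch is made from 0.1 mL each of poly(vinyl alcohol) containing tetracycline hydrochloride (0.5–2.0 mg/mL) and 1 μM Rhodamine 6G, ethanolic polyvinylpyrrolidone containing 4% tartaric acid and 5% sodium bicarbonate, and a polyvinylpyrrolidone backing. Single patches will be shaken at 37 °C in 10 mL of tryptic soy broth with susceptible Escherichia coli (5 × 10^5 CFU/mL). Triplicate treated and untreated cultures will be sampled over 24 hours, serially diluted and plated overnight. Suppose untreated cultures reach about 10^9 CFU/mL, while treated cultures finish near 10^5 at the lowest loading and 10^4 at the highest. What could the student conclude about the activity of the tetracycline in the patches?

Let's start with what reaches the broth. Each patch holds 50–200 µg of tetracycline hydrochloride, so full release into 10 mL gives us 5–20 µg/mL. Susceptible E. coli is typically inhibited at roughly 0.5–2 µg/mL, so we expect even the lowest loading to stop growth.

Since our comparison is with untreated broth, could the rest of the patch be responsible? We have 4 mg of tartaric acid, supplying about 53 µmol of acidic protons, against about 60 µmol of bicarbonate. These nearly cancel, and the broth is buffered. Rhodamine ends up at only 10 nM, the ethanol largely leaves on drying, and the polymers are essentially inert. A drug-free patch would confirm this, but none of these plausibly explains a gap of four to five logs.

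Could carried-over drug suppress colonies on our plates? At these counts we would dilute at least tenfold, and the small plated volume then diffuses into the agar, leaving the drug far below inhibitory levels.

We can therefore conclude that the patches release active tetracycline, enough to suppress growth for 24 hours at every loading, with a greater effect at the highest. Relative to the inoculum, counts fall by only about 0.7–1.7 logs, short of the three-log bactericidal threshold, so the effect is bacteriostatic, as expected for tetracycline. We can't say that all the potency survived fabrication, because a partly degraded dose could still inhibit growth.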